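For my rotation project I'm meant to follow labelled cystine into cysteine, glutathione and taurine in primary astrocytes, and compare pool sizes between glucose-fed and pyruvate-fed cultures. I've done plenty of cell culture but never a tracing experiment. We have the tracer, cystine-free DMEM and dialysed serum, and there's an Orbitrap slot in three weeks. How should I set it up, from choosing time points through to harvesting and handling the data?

I'd replace all the cystine with tracer at DMEM's usual 200 µM and run a pilot this week, harvesting at 0, 0.25, 1, 4, 8 and 24 hours. Cysteine labels quickly, glutathione over hours, and taurine may need 48 hours.

- Use six-well plates, with triplicate wells from ideally three independent preparations, plus parallel wells for protein.
- Compare 5 mM glucose with 10 mM pyruvate in glucose-free base, restoring any missing methionine and glutamine. Check viability without glucose.
- Adapt overnight to 10% dialysed serum, and refresh the medium two hours before labelling. Dissolve the tracer in dilute HCl.
- Rinse quickly with cold saline, then scrape into 500 µL cold 80% methanol containing ammonium formate at pH 7 and fresh 10 mM NEM to protect thiols. Allow 30 minutes on ice, spin and store at −80 °C.
- Run HILIC with polarity switching, including standards, blanks, unlabelled cells and pooled QCs.
- Correct natural abundance with IsoCor or AccuCor. Report labelled fractions separately from pools, which are summed isotopologues normalised to internal standard and protein.

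Fully carbon- and nitrogen-labelled cystine gives M+4 cysteine, M+4 glutathione and M+3 taurine.

Pyruvate reversibly binds cysteine, and even dilute NEM releases it, so report Cys–NEM as free plus reversibly bound cysteine. Keep some NEM-free extracts to check for the adduct at m/z 190.018 in negative mode. Cysteine's stable conjugates with triose phosphates can sometimes stand in for the free pool, but not here, because withdrawing glucose would itself lower them.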